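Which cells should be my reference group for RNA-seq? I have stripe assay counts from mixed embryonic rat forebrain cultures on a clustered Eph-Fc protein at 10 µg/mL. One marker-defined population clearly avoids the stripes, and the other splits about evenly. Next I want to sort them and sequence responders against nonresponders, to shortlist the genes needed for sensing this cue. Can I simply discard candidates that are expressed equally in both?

That shortlist could exclude the very molecule that senses the cue, because your "nonresponders" may use it too. Cells that stop on a protein can need more of it than cells that avoid it, and your counts cover just one dose.

Settle the labels before paying for libraries. Run 50 µg/mL next to 10 µg/mL. For EphB1-Fc, the corresponding clustering antibody concentrations are 80 and 30 µg/mL, and other proteins may need adjustment. Include Fc-only stripes matching each condition's molarity and antibody. Convert each population's counts to cells per area and take D_on/(D_on + D_off).

If the second population climbs above 0.5 while controls stay neutral, you are comparing two kinds of responder. Keep the shared genes as sensing candidates, and film the cells before calling their behavior arrest.

If it remains flat, stain for a downstream signal such as Src phosphorylated at tyrosine 418. A difference on versus off stripes argues for going higher. Fivefold is a thinly supported guide, so label the group only as showing no preference at your tested doses.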